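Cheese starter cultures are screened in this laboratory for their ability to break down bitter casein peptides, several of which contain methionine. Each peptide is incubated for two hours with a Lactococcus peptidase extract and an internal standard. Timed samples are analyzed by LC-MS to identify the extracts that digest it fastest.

Count oxidized full-length peptide as undigested, since it can make up nearly half the total and flatter a weak extract.

1. Acquire the parent ion and ions 15.999/z higher per added oxygen (z is charge), because oxidation shifts the mass.
2. Add their areas, because all represent uncut chains.
3. Divide by the internal standard area, then by the time-zero ratio, to obtain the undigested fraction.
4. Repeat for every sample, because extract-free blanks may miss oxidation associated with an extract. This effect is poorly characterized, so check each preparation.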